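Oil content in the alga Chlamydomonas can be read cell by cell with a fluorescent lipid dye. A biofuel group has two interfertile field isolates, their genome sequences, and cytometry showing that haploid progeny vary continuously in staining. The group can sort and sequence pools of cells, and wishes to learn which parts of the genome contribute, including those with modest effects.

Let one parent's alleles at two neighboring loci change staining by a and b, and let R be the fraction of recombinant progeny.

A cell carrying the first allele has the second with probability 1 − R. A cell lacking the first has the second with probability R. The difference that sorting can act on is therefore

a + b(1 − R) − bR = a + b(1 − 2R).

For equal and opposite effects, this reduces to 2aR. A single cross leaves R small, so both loci can disappear. Repeated sorting merely compounds that weak difference.

Recombination enlarges it. The first meiosis gives R = r. Under random mating, about half of later crossovers join different ancestries, so each further meiosis adds roughly r/2. Hence R ≈ r(n + 1)/2, and three meioses roughly double the signal while shortening parental blocks.

The group should therefore intermate large, unselected progeny populations twice, then sort and sequence both 5% tails, re-sorting only if time allows.

Experience comes from yeast and differs among laboratories. Test the prediction by mapping first- and third-meiosis algae identically.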